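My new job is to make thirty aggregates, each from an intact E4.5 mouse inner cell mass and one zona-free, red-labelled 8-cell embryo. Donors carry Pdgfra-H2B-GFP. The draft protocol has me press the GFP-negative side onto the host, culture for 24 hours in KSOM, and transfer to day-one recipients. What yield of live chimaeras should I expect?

This protocol always leaves the same face of a two-layered graft exposed, and it's the epithelial one. A finished epithelium facing outward tends to stay there, probably because the sheet that ought to cover it cannot travel over polarised cells.

The dark side is epiblast, so I'd be leaving green primitive endoderm outside every time, in place of trophectoderm. I should expect cavities, and even implantations, but essentially no pups. Everything would look encouraging until late in the experiment.

I'll reverse the instruction and put the green endoderm against the red blastomeres, with the epiblast away. I'll turn each donor under fluorescence, attach it in M2 with 300 µg/ml phytohaemagglutinin, and check after rinsing that it hasn't rolled. Nearly all should then form normal blastocysts, and perhaps a third of transfers will reach term. Any showing green on the outer surface won't be transferred.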